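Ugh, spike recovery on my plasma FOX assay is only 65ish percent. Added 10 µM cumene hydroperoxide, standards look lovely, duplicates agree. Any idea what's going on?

Most likely the plasma itself is responsible, either by destroying some of the spike or by suppressing the colour. Low recovery is common with plasma FOX, and good standards and duplicates wouldn't reveal either problem.

My first suspect is consumption before the reagent goes in. Plasma has glutathione peroxidase, thiols and other reductants, and any haemolysis makes things worse. Keep samples on ice, discard pink ones and add reagent immediately after spiking. Next is interference with the iron chemistry. EDTA and citrate chelate iron, so if you used either, switch to heparin. Plasma also buffers the acid, which changes the colour yield. Finally, the protein pellet can carry down some of the coloured complex, especially if it looks purple. Using less plasma helps with both of these.

You can separate them in one run. Add the same spike to plasma 30 minutes before the reagent, immediately before it, and just after it, with unspiked plasma and spiked water alongside. Include plasma diluted twofold and fourfold, keeping the spike at 10 µM. If recovery falls with waiting, it's consumption. If it stays near 65% even when the spike goes in last, but improves with dilution, it's interference or loss to the pellet. Keep the spike below about 5% of the sample volume, and check that 10 µM refers to the same stage of dilution as your standards.

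For FOX2, the usual mix is one part plasma to nine parts methanolic reagent with BHT, left for 30 minutes, spun hard and read at 560 nm. Read one set again at 60 minutes in case plasma just develops more slowly. Use a triphenylphosphine-treated aliquot as each sample's blank, since plasma iron also gives colour.

If a steady suppression remains, calibrate by standard addition or in pooled plasma and report the recovery. Don't simply divide by 0.65 if the cause is consumption, because endogenous lipid hydroperoxides needn't behave like cumene hydroperoxide. In that case, extract the lipids promptly and assay the extract.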